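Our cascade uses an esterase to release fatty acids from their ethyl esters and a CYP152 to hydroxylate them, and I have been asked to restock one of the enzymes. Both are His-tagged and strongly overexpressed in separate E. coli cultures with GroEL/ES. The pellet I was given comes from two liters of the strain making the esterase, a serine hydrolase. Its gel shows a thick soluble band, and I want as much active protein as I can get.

Does anything need adding before the column? With the CYP152, heavy expression can leave around half the protein without heme, even in supplemented medium, and a 16-hour hemin incubation of the lysate is worth the delay. That depends on there being an empty heme site. This pellet contains the esterase, which works through an active-site serine and needs no cofactor. Hemin would only be something else to wash out, so an ordinary same-day purification is right.

I'll break the cells in cold 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole at pH 8.0, leaving out PMSF because it can inhibit serine hydrolases. After centrifugation, the supernatant goes directly onto Ni-NTA. I'll try a 50 mM imidazole wash, saving it in case the protein comes off early, then elute at 250 mM and desalt into our storage buffer.

A gel will show purity, Bradford will give concentration, and p-nitrophenyl butyrate hydrolysis against a buffer blank will give activity per milligram. The stock can go into the freezer tonight.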